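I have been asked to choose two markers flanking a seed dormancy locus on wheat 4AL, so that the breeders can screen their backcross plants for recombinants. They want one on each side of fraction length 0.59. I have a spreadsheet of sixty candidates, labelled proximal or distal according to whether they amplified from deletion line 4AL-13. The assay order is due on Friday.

My choice is only as good as those labels, and they all rest on one stock. Although 4AL-13 looks like a simple terminal deletion, it keeps a piece from near the telomere. A marker on that piece would be labelled proximal, so both my "flanks" could sit on the same side of the locus. The breeders would then select the wrong recombinants.

Before ordering, I will confirm the arm with euploid, nullisomic and telosomic controls and run my shortlist on the whole 4AL series. The inner flank must amplify from 4AL-13 and from every line broken farther out. If it fails in those less deleted lines, I will retest it and place it from their scores.

I also need to settle which lines really break farther out. I will arrange them so that each contains the markers of the previous one with as few exceptions as possible, even if that contradicts the published values. Finally, I will check on the genetic map that the pair brackets the locus.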